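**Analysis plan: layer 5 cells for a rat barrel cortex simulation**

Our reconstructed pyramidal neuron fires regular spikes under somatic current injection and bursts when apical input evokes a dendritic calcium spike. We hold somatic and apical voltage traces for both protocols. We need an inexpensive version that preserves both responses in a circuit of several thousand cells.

We will preserve the separation between the two spike generators. Merging branches shortens the dendrite, which can abolish pyramidal bursting, although Purkinje models tend to lose tonic firing instead. Correcting area or raising calcium conductance does not restore that distance.

1. Keep the soma and merge the dendrites into three successive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, using its branches' radii and lengths.
2. Insert one long, thin coupler with active dendritic membrane between the soma and this chain.
3. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, the original dendritic area divided by the reduced area.
4. Sweep coupler length at our own axial resistivity, updating C each time. If bursts disappear, search in both directions, because excessive length also removes them.
5. Accept a length only when regular spiking, bursting and apical calcium spikes all match the detailed cell.

Support for the coupler comes from one hand-tuned Purkinje model, so these checks will decide whether it suits our neuron. Because it is not anatomical, we will also compare synaptic responses before assembling the circuit.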